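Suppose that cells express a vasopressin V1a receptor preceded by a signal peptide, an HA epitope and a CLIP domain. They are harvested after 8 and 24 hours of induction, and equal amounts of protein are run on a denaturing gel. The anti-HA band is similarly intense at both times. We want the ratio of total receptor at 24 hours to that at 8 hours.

Processing yields mature, N-glycosylated receptor M and immature receptor I. An antibody reports aM + bI, where a and b are detection efficiencies. This tracks the total regardless of processing only if a = b. For anti-HA, a can approach zero despite denaturation, letting M accumulate unseen. That possibility rests on one construct, so compare antibodies on your lysates.

Anti-SNAP/CLIP recognizes both forms. On that blot, identify M as the slower band lost when tunicamycin accompanies induction. Background-subtracted intensities then give T = (M + I) / loading signal, and your ratio is T(24 h) / T(8 h).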